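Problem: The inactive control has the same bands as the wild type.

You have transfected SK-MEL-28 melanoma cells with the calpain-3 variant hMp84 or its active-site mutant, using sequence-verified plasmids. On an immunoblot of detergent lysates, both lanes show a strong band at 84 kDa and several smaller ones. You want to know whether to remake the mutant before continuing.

Likely explanation: This pattern is expected for hMp84 in melanoma cells and does not justify recloning. An active-site mutation removes only the cuts that the enzyme makes itself. The protein keeps its cleavage sites and remains available to other proteases. A fragmented wild type beside an intact mutant is expected where self-cleavage dominates, as with muscle calpain-3, but a splice variant in another cell type may be processed quite differently.

What to do:

1. Trace the source of your expectation. Bands described as autolytic may never have been tested with an inactive mutant of this isoform in your cells.

2. Revise the prediction by subtracting self-cleavage alone. Here, expect comparable full-length bands and matching fragments, including a major one near 60 kDa. The mutant's fragments may be somewhat lighter.

3. Run empty vector, wild type and mutant together at matched times, such as 24, 48 and 72 hours. Collect attached and floating cells separately. The wild type causes detachment, so discarding the medium can discard the cells that contain it.

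4. Using unsaturated exposures, calculate for each lane: cleaved fraction = fragment signal / (fragment signal + full-length signal). Fragments that disappear in the mutant depend on the construct's activity. An unchanged fraction points to other proteases, and a partial drop suggests both routes.

5. Lyse a parallel sample directly in denaturing buffer. Fragments found only in the detergent lysate probably arose during extraction.

6. Test activity independently, preferably through substrate cleavage. Fragments alone do not prove activation, and the mutant can be similarly fragmented while doing the cells little harm.

Limits: The evidence for this pattern is qualitative and comes from transient overexpression. No other protease has been identified, and the mutant's inactivity lacks direct confirmation, so let steps 4 to 6 decide for your line.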